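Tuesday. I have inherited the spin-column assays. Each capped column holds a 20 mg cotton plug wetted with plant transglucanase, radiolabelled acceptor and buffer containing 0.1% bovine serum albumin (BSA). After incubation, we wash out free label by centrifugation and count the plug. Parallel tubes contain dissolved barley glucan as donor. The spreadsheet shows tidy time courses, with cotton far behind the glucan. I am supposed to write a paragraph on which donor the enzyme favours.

I can't write it yet. The shared buffer looks fair, but only the columns contain fibres. If enzyme sticks to them, it may reach very few chains, and 0.1% BSA could be far too little to prevent that. A steadily hampered enzyme would still give tidy time courses.

My priority is therefore a BSA series of 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v), always with 20 µl per plug. The barley glucan gets the whole series too. If only cotton improves, I am probably seeing a surface effect. If both improve, BSA may just be stabilising the enzyme. Should enzyme run short, I'll start with 3%, though that figure has a narrow basis and ours may need something different.

I also need to know how much enzyme the plugs hold back. At every BSA level, I'll leave enzyme on cotton overnight in a humid box, omitting acceptor. Then I'll soak the plugs in buffer for about six hours, spin, and assay the eluates on barley glucan. Controls will go through empty columns on the same schedule.

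Recovery = activity eluted from cotton / activity from the matching empty column.

If recovery climbs with BSA, adsorption is supported, although not proven.

For the paragraph, I'll use the lowest concentration that brings cotton close to its maximum, and quote it beside the ratio. If the ratio is still moving, I won't claim any preference.

Accessibility is a separate question, so I'll titrate and report both untreated cotton and cotton pretreated with 6 M NaOH. I should ask whether our cotton carries hemicellulose, which can lower activity. I'll fix the temperature as well, since it shifts the ratio, and any proposed activator must be tested on top of high BSA.

Even then, I'll have a ratio for these assay conditions. It won't establish intrinsic specificity or tell me what happens in a cell wall.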